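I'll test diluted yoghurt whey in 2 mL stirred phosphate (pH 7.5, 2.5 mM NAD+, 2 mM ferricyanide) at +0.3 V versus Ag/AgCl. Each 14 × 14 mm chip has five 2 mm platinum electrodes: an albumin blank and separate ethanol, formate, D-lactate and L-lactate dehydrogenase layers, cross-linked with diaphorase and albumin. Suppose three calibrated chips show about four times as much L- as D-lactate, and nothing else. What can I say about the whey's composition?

Each dehydrogenase makes NADH, which diaphorase uses to reduce ferricyanide, and the platinum reoxidises the resulting ferrocyanide. The albumin electrode accounts for anything in the whey that oxidises directly.

Could the D signal be spillover from the L electrode? Products escaping a layer are swept into 2 mL of stirred buffer. Even an escape equivalent to 1 µA for ten minutes would give only a few micromolar ferrocyanide, which the blank would also see. Appreciable spillover should also appear at the ethanol and formate electrodes, and these are silent. The two lactate dehydrogenases are strongly stereoselective, so conversion of the wrong isomer is not a credible source of a signal a quarter the size of the L signal.

The whey therefore contains both isomers, at about 80% L-lactate and 20% D-lactate. This is reasonable for yoghurt, where Streptococcus thermophilus makes L-lactate and Lactobacillus bulgaricus mainly makes D-lactate. Multiply the calibrated readings by the dilution factor for concentrations. Ethanol and formate are below detection at this dilution, while lactose and other constituents were not measured.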